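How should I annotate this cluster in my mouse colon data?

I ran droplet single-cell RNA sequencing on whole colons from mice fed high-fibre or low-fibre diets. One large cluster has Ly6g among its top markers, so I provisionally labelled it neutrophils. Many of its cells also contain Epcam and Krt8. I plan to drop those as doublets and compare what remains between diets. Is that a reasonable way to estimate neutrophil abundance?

Clusters like this arise because absorptive cells of the mouse distal colon transcribe Ly6g themselves and make the protein, with no inflammation required. Their RNA levels can exceed those of neutrophils, whereas proximal epithelium has little or none. You have probably found distal colonocytes. Your filter would discard real cells and leave behind colonocytes whose Epcam and Krt8 happened to go undetected.

Annotate epithelial clusters first, using Epcam and Krt8. Then search the remainder for cells expressing Csf3r and Cxcr2 without those epithelial genes, and call these neutrophils. Remove doublets only on separate evidence, such as a full leukocyte programme alongside an epithelial one.

For each mouse, divide neutrophils by total recovered cells. Expect almost none in healthy colon, and remember that dissociation under-recovers them, so this fraction understates their share of the tissue.

The expression pattern rests on limited evidence, mainly from female BALB/c mice. You can check your strain by staining frozen proximal and distal sections for Ly6G, EpCAM and neutrophil elastase.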